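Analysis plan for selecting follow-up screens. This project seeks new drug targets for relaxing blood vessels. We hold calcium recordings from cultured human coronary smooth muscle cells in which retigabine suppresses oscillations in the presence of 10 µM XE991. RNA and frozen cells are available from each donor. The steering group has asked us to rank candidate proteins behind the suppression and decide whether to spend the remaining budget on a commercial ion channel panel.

Kv7 will stay among the candidates until we measure its inhibition. Our XE991 dose only about halves Kv7.5-containing current, and retigabine can bring it back above control, although it scarcely restores Kv7.4. The panel could therefore chase a target that does not exist.

We will identify each donor's subunits by quantitative PCR. Because published findings are inconsistent, we will also voltage-clamp these cells in vehicle, blocker and the combination. Full recovery will put Kv7 first, without excluding other actions. We will order the panel if suppression outlasts confirmed, near-total block.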